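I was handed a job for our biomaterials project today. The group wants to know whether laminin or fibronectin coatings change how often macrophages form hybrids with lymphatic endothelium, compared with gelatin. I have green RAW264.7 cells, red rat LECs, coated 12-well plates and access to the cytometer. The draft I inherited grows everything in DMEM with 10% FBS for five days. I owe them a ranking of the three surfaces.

I can only rank surfaces if there is enough fusion to compare, and the draft's medium will leave almost none. Feeding the cells well feels safe, but all three coatings could then look equally inert. Without serum, the double-positive share can climb from near background to a few tens of percent. Withdrawal may imitate tissue stress, though that explanation is unproven.

I'll use serum just to get the cells down. Each well gets 20,000 unstimulated macrophages and 50,000 LECs in 1 mL of DMEM with 5% FBS. I need to see cells touching on every surface, with 0.2% gelatin as my reference.

The following morning is day zero. I'll rinse three times with DPBS free of calcium and magnesium, then add low-glucose DMEM with 1% low-endotoxin, fatty-acid-free BSA. No FBS or endothelial growth factors go back in through day five. I have no established refeeding schedule to follow, so if wells turn yellow, all the serum-free wells get the same partial change.

I'll harvest sister wells daily and gate on live singlets. My number is 100 times the count of green-and-red cells, divided by the count of all red cells.

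For each coating I want one co-culture left in 10% FBS, which should stay low, and one starved with 10 µM TAK-242, which should lose most of its signal. Monocultures combined at harvest will give me background.

My main worry is that a coating on which starved LECs die could win falsely, because macrophages eating them turn double-positive. I'll measure viability in starved monocultures on each surface and image candidates for several intact nuclei and both colors across the cytoplasm.

The approach rests on a single rat LEC line, so I'll pilot ours on gelatin first. My report must say that the ranking reflects fusion capacity under stress and cannot predict rates around an implant.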